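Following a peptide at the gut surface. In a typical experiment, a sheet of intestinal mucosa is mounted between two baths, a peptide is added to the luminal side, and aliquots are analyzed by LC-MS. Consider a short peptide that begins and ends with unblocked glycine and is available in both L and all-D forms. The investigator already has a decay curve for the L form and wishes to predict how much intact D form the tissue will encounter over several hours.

The prediction should begin with the terminal residues. Inverting chirality often hinders proteolysis, which makes near-complete survival seem reasonable. Glycine, however, has no stereocenter to invert. An exposed glycine can therefore still be cleaved at the brush border, and adjacent D-residues offer unreliable protection.

As a working estimate, multiply the L form's half-life in comparable tissue by two. Then calculate C = C₀ × 2^(−t/h), where C₀ is the starting concentration, h is the estimated half-life and t is the time since dosing. If the L half-life is 45 minutes, h is 90 minutes, and only a quarter remains at three hours. Repeating the calculation with h halved and doubled gives a planning range of about 6% to 50%.

The preferred cleavage site may also shift, so measure both singly trimmed products and the doubly trimmed one. Their appearance helps distinguish digestion from uptake or adsorption.

This estimate does not extend to capped or cyclic peptides, or those with D-residues at both ends. Even for free glycine ends, the evidence is sparse and mixed, and a preliminary time course should verify it.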